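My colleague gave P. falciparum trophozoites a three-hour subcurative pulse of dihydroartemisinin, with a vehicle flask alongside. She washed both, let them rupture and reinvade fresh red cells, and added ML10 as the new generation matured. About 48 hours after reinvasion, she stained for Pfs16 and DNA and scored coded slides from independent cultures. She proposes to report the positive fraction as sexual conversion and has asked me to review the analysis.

Her analysis is reasonable. The concern with Pfs16 arises when rings receive dihydroartemisinin and those same parasites are stained within that cycle. There, limited evidence suggests that positivity can increase without extra gametocytes developing, so a rise needs support from day-4 morphology or an independent reporter.

She, however, allowed reinvasion after washing out the drug. The cells on her slides are the progeny of the exposed parasites. In the cycle after exposure, Pfs16 is consistent with reporter and Giemsa readouts, and she can use it as planned.

For each flask, she should calculate percentage conversion as 100 × Pfs16-positive parasites / all parasites counted. The ML10 keeps asexual schizonts from rupturing, so they stay in the denominator without adding another generation of rings. She should then divide each treated value by its matched vehicle value and present those ratios with their variation across independent cultures.

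Her report should describe the outcome as conversion in the cycle following trophozoite exposure. I would approve it without requesting an additional assay.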